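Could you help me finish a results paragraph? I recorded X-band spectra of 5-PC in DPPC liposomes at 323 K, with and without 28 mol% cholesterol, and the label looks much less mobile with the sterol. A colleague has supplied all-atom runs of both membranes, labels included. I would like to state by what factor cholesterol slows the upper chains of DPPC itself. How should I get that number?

Get it from the unlabelled lipids in those runs, and be prepared for a factor near one. In fluid DPPC simulations, this segment becomes much more ordered with little change in correlation time, even while the label's time roughly doubles.

For each host lipid, cross the two C–H bond vectors at sn-2 carbon 5. For each label, cross the two N–C vectors. Normalise these to give u, then average P2(u(0)·u(t)) over molecules and starting times, P2 being the second Legendre polynomial.

Provided the curves level off, fit each to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Quote the order S and the time wτ1 + (1 − w)τ2 separately for each species and membrane. Avoid deriving time from S through a cone model with fixed diffusion. It predicts a speed-up because it misses the slower diffusion that offsets confinement.

Finally, compare predicted and recorded spectra, adding probes until the prediction settles. Findings differ between laboratories, so test your host times against NMR relaxation before making a firm claim.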